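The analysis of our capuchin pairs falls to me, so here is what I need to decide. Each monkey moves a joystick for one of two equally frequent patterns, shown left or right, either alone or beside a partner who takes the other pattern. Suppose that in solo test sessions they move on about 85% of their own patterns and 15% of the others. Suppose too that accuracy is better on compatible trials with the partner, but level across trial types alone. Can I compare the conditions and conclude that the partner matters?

What would make that level solo result worthless? Capuchins trained only on two-choice joystick trials respond on nearly every solo trial. They get all their own patterns right and all the others wrong, which fixes accuracy at 50% on compatible and incompatible trials alike. Results differ between labs, so the way to tell is to look at one's own animals' accuracy and response rates. Animals that always move need withholding training and a retest.

My figures already answer that. With responses on 85% of go trials and 15% of no-go trials, these monkeys are choosing when to act, in the very sessions I am analysing. Their solo accuracy is (85 + 85)/2 = 85%. Position had room to push that score up or down, so the solo estimate is a real measurement.

I will fit the usual binomial mixed model of accuracy, with compatibility, condition and their interaction, and monkey as a random effect. If the interaction supports a larger effect in pairs, I will report that the partner increases the compatibility effect.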